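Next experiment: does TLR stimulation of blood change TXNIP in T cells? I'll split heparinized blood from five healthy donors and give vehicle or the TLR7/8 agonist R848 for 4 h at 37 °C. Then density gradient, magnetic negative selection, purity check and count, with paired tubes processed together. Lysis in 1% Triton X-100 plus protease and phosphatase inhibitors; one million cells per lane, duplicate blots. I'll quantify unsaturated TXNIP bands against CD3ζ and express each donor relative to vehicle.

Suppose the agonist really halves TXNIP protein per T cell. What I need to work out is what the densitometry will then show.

I'm measuring a ratio, so I first need to know whether CD3ζ per cell stays steady. It can fall with T-cell receptor engagement or sustained exposure to myeloid arginase and oxidants, and R848 does activate myeloid cells. To erase a halving of TXNIP, though, CD3ζ would also have to halve, while a 10% loss would only move the result from 0.50 to about 0.56. Four hours without a T-cell receptor stimulus seems unlikely to cause a large loss. Since I load equal cell numbers, a consistent drop in the raw CD3ζ bands would also be visible.

Next I wonder whether the two preparations contain the same cells. Activated neutrophils can shift into the mononuclear layer, bringing their own protein and proteases. However, negative selection should remove most of them, I check purity, and the lysis buffer contains protease inhibitors. A few percent of contaminating cells would be unlikely to hide a twofold change.

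Finally, TXNIP turns over quickly and responds to glucose, so it could drift during isolation. To lose the difference, the treated cells would have to recover substantially, or the controls fall selectively, after the incubation. Paired tubes see the same buffers for the same time, and handling at room temperature or below slows both synthesis and degradation. I would work promptly and keep the cells cold where possible, but I see little reason to expect the groups to converge.

I therefore expect a TXNIP band about half as intense in the R848 lanes, with similar CD3ζ bands. The normalized value should be around 0.5 relative to each donor's vehicle, with ordinary donor and blot scatter, so the densitometry should report the real decrease.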